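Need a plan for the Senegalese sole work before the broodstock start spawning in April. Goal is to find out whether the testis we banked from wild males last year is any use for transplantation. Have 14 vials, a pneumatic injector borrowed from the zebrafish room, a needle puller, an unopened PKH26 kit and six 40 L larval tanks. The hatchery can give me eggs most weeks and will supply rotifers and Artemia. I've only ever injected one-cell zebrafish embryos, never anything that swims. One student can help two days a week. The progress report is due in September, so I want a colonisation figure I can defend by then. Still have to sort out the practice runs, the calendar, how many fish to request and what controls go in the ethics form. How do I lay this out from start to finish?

I'd run one host age pilot centred on the onset of metamorphosis, then three replicate transplants, finishing injections by June.

1. Submit the ethics form now for about 1,000 experimental larvae (200 practice, 150 pilot, 570 main, plus spares), listing rearing stock separately. Include uninjected, medium-only and labelled killed-cell controls, the last to reveal dye transfer.
2. By March, thaw two vials to rehearse dissociation and labelling, checking viability and spermatogonial yield. Mostly sperm means poor prospects, so try another male.
3. In early April, practise with dye on larvae anaesthetised in buffered MS-222 (75 mg/L in seawater, one minute) on wet agarose. Use bevelled 40 to 60 µm tips, inject about 13 nL into the posterior body cavity and aim for 80% overnight survival.
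4. In late April, use three vials to compare 8, 10 and 12 days after hatching at 22 °C, with 50 larvae each and roughly 5,000 cells per larva. Metamorphosis starts around day 10 (5.2 mm), later in cooler water, so stage daily. Much younger or settled hosts colonise poorly and could make good vials look useless, but the exact peak is uncertain. Score three weeks later.
5. From late May, run the best stage three times, with different males and two vials per run. Inject 100 larvae, plus 30 per control. Stagger runs, separate controls in mesh baskets and time egg orders so injections fall on your student's days.
6. Score dissected gonads blind at three weeks, confirming some with Vasa staining. Report positives among survivors per run, with confidence intervals and survival.

That leaves three vials and July for a repeat, and August for writing.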